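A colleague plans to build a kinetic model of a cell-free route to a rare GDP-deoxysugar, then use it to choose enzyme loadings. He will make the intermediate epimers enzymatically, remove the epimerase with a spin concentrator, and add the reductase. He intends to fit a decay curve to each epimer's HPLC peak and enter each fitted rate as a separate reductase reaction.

The weak point is turning each decay into a reaction. When a reductase takes one epimer, the others can fall with it despite the spin concentrator. The model could then contain reactions that do not exist and recommend the wrong loadings. This behaviour is documented for one *Campylobacter jejuni* epimerase and one filtration procedure, so he should look for it here. Residual epimerase may well be responsible, but that is untested, and spontaneous conversion or the reductase preparation could be the source.

Before fitting anything, he should establish which products form. That means sampling from the first five minutes onward and checking products, cofactor turnover and released GDP against an incubation without reductase. Product that keeps accumulating after its supposed precursor runs out should make him suspect interconversion. He should also supply the starting isomer with epimerase omitted throughout and, if a more selective epimerase is available, use it briefly to make a simpler mixture. Product configurations will help settle the assignments.

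I recommend approving the plan once each modelled reductase reaction is supported by a product tied to that epimer.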